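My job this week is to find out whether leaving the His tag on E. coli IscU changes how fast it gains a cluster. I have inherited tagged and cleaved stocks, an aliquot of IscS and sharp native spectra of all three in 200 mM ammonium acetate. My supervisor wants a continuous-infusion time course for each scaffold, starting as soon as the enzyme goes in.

The acetate on those sample records catches my eye, because it would now become my reaction medium. It was fine for weighing proteins, but it inhibits cluster assembly driven by IscS. With sulfur arriving slowly, both scaffolds could look alike, and I might wrongly declare the tag harmless. Extra enzyme would crowd the spectra with +32 Da sulfur adducts.

All three proteins therefore go into degassed 200 mM ammonium formate, pH 8.0, below 2 ppm oxygen. Both scaffolds need equally thorough zinc removal. I will start reactions by adding 0.2 µM IscS to 10 µM IscU with 2 mM DTT, 50 µM L-cysteine and 20 µM ferrous ammonium sulfate.

Cuvettes come first, since formate costs some activity as well. I need four traces at 456 nm, covering each scaffold in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Initial slope ratios will estimate that cost and show whether any tag effect holds in both buffers.

Only then will I infuse fresh mixtures for 30 minutes, noting the dead time and checking cluster occupancy against those traces. My answer will be a relative rate in formate.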